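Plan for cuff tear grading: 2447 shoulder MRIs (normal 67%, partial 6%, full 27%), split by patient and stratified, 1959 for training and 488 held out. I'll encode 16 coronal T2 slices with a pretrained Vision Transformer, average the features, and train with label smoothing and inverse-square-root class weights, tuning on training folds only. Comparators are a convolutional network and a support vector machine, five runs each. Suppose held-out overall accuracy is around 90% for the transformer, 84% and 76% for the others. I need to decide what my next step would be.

Let's imagine this model later fails in the clinic, despite a clean patient split and five consistent runs, and work backwards. Could it simply have been calling everything normal? That would earn 67%. Even with every normal scan correct, we need another 23 percentage points from the 33% with tears, so roughly 70% of tears must be correctly graded. Majority guessing cannot explain our result.

We could, however, miss every partial tear and still score 94%. That is a realistic weakness, because a small defect may appear on only one or two slices, and we average features across sixteen. Our weights give each partial tear about 3.3 times the influence of a normal scan, which helps without guaranteeing detection. We also have only about 29 partial tears held out, so their recall could be uncertain by roughly 18 points either way. This leaves the overall ranking intact, but limits what we can say about grading.

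What would our split never reveal? Both halves share scanners, protocols and labelling habits. If tears came mostly from one scanner and normals from another, we could be rewarding a shortcut. That would require a strong link between acquisition and diagnosis, which nothing here suggests, and full-thickness tears give a conspicuous fluid signal on coronal T2. Some loss of accuracy at another hospital is much likelier than a collapse.

So we take the transformer as the best of these three, ahead of the convolutional network by about 29 examinations. Our next step is to use the existing predictions for a confusion matrix, per-class sensitivity and precision, and a paired comparison. We should expect normal and full-thickness cases to be strong and partial tears weakest. If partial recall is acceptable, we freeze the model and validate it externally with more partial tears. If it is poor, we first try attention pooling across slices on the training folds, then use that external set as the fresh test.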